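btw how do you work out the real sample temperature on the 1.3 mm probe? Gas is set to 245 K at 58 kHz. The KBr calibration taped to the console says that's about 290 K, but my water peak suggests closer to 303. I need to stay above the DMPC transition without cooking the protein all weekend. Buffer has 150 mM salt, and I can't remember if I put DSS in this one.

I'd go by the water peak, provided it's referenced internally. Use T in kelvin = 96.9 × (7.83 − water shift in ppm). Your 13 K discrepancy is only 0.13 ppm, which field drift or external referencing could explain. It could also be real, since the KBr curve misses RF heating of salty buffer and may have used a different gas flow.

Look for DSS near 0 ppm in a direct proton spectrum. If it's absent, use the choline methyl peak at about 3.2 ppm, ideally taking its exact shift from a similar sample with DSS. Then compare the water position after idling and immediately after several minutes of your real sequence. An upfield move of 0.01 ppm means about 1 K of RF heating, which a longer recycle delay will reduce.

The lipids give you an independent check. DMPC melts near 297 K, between your two estimates, so a sharp chain peak at 1.3 ppm supports the warmer one. Step the gas down 2 to 3 K at a time, waiting ten minutes each, until that peak broadens and drops, or step up if it's already broad. Run the weekend about 5 K above that point, which also allows for the protein shifting the transition.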